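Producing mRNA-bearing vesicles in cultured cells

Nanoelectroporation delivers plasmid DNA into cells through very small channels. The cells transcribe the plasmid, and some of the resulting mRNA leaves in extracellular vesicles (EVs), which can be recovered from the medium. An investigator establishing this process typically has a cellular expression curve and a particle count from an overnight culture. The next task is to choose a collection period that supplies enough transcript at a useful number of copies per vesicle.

Begin collecting immediately after poration, and choose the endpoint by measuring both EV cargo and particle release. Allowing a day for export can miss the best period. EV mRNA can reach its maximum as early as cellular mRNA, near 8 hours, whereas release is greatest near 12. Cargo then drops rapidly despite continued expression and secretion.

To locate the endpoint, harvest and renew the medium at 4-hour intervals for 32 hours, alongside untreated and buffer-porated cultures. Separate small EVs by size exclusion. For every interval, obtain the particle number, N, and the transcript copies, M, using DNase-treated RNA, synthetic standards and controls without reverse transcriptase. The running sum ΣM gives yield, and ΣM/ΣN gives the loading of the pool. End collection when ΣM levels off while ΣN still climbs.

The first 16 hours make a reasonable initial window, and 8–12 hours is worth testing as an endpoint when loading has priority. Support for these times is limited, so repeat the measurements for new cells, cargoes or pulse settings. They should not be assumed for stable expression or chemical transfection.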